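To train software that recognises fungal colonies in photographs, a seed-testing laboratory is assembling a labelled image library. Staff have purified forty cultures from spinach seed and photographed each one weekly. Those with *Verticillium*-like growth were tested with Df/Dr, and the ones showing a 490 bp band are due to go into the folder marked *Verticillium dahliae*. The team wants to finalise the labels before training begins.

Labels copied from the gel could teach the software to call *Gibellulopsis nigrescens* by the wrong name. To see why, consider what fills the folder:

Positive cultures = amplified *V. dahliae* + other fungi that amplify.

The band identifies the species only if the second term is zero. Yet Df/Dr can give 490 bp from *G. nigrescens*, *V. isaacii* and *V. longisporum* A1/D1, and picking *Verticillium*-like colonies retains just such fungi. Repeating the PCR cannot separate the terms. How readily these species amplify is poorly established and may vary with conditions, so add known *G. nigrescens* DNA to a run as a local check.

Each label consequently needs evidence beyond product size. Obtain a clean ITS1/ITS4 sequence for each culture. Align and trim it with authenticated sequences of all ten *Verticillium* species and *G. nigrescens*, then make a bootstrapped tree with *Gibellulopsis* as the root. Admit cultures that cluster with *V. dahliae* and test negative for *V. longisporum* with A1f/A1r, provided the control gives its 310 bp band. Keep unsequenced cultures out of the training set.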